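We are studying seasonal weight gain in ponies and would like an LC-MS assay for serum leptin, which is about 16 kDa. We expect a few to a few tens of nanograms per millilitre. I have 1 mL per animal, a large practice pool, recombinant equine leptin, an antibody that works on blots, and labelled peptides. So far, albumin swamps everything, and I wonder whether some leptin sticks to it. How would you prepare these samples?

The usual approach is to dilute in buffered urea to free the target, then add a cautious 50% acetonitrile, but this undermines the separation. Buffer salts make small proteins precipitate at lower solvent levels, urea may keep albumin soluble, and 50% is only about where abundant proteins start coming down. Your most important choice is to dilute with water alone. You can then go to 60% acetonitrile, which itself partly unfolds carrier proteins.

1. Put 150 µL of serum and 150 µL of pure water in a tube.
2. Mix in 450 µL of acetonitrile. For another final fraction f, use 300 µL × f/(1 − f).
3. Hold the tube in an ultrasonic bath at 20 °C for 10 minutes.
4. Pellet the precipitate at 12,000 × g for 10 minutes.
5. Transfer the supernatant and vacuum-dry it. Digestion buffer can go in after this point.

Expect roughly nine-tenths or more of most abundant proteins to go. Pushing to 80% solvent is unlikely to help. Your lowest samples may also need size-exclusion cleanup.

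The evidence behind the salt effect is thin, and I cannot promise that equine leptin behaves like other small proteins. Serum also contributes its own salt, so test your pool at exactly this dilution. Spike in enough leptin to blot, and prepare six tubes spanning 45–70% at five-point intervals. Run every pellet and supernatant on a stained gel and a leptin blot, because an albumin-free lane says nothing about whether leptin survived. Settle on the lowest percentage that does both jobs. If none does, increase the water before reducing the solvent.

Last, add equal amounts of intact leptin to serum before extraction and to supernatant afterwards. Subtract the unspiked signal from each and divide the first by the second to get recovery. Your labelled peptides enter too late to correct for leptin left in the pellet.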